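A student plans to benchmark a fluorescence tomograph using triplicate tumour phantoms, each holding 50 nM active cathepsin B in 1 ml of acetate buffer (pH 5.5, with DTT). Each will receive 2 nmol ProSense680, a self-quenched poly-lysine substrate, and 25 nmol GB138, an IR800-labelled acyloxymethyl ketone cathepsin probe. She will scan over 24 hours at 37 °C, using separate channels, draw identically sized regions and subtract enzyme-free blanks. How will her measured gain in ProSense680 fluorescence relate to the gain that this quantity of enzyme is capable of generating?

ProSense680 brightens through repeated cleavage by active enzyme, whereas an acyloxymethyl ketone such as GB138 binds the catalytic cysteine covalently, permanently inactivating each cathepsin it labels. Each phantom contains only 0.05 nmol of enzyme against 25 nmol of GB138, a 500-fold excess. At 25 µM probe, inactivation should take roughly seconds to minutes, and 2 µM substrate offers little protection, while ProSense680 needs hours of turnover to develop its signal.

Her measured gain will therefore be far below what the enzyme could generate, probably close to the blank. Separate channels and blank subtraction cannot restore lost activity. She should test the two probes in separate, matched phantoms.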